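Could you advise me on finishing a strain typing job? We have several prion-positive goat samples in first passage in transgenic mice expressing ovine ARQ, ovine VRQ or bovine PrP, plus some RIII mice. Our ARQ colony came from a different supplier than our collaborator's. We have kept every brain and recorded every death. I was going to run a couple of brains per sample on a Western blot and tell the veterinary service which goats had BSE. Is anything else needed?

Yes, because a couple of brains could give you the wrong answer. Authentic goat BSE usually produces a 19K unglycosylated band, but some recipients produce the 21K band associated with scrapie. In tgShpIX mice, expect this in very roughly one positive in six. Your collaborator's ARQ line could give only 19K without yours doing so, despite identical PrP. Scrapie can also produce 19K, especially in bovine PrP mice. Base your call on how well each sample transmits across hosts, together with the blots.

1. Confirm that all three transgenic lines received aliquots of the same homogenate, and that each has its own BSE and scrapie references.
2. Blot every positive brain separately and count 19K, 21K and mixed patterns. Any 19K keeps BSE under consideration, and a few 21K brains neither rule it out nor prove contamination.
3. Drop negative mice lost before day 100. For each line, multiply the fraction positive by a score for the mean survival of the positives: 1.00 below 200 days, 0.83 for 200–299, 0.67 for 300–399, 0.50 for 400–499, 0.33 for 500–599 and 0.17 for longer. This is the transmission efficiency.
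4. Make the key comparison. Flag a sample as BSE-like if its VRQ efficiency is below both its ARQ and its bovine PrP efficiency.
5. Check glycosylation in the bovine PrP mice. BSE is mostly diglycosylated, whereas 19K from scrapie is much less glycosylated. In RIII mice, expect 19K from BSE and 21K from scrapie.
6. Tell the service that BSE is excluded only where efficiencies and blots both support scrapie. Conflicts, or poor transmission everywhere, are inconclusive.

The evidence for these expectations is limited, so see whether your references reproduce them. Low titre can distort the profile, and the approach is untested on mixtures of BSE and scrapie.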